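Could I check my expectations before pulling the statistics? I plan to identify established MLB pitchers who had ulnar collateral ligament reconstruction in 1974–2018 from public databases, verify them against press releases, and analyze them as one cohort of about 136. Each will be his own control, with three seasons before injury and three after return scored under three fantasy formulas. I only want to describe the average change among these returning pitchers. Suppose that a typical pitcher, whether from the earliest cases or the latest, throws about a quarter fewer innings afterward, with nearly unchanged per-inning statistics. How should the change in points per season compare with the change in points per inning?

If your comparison ended up misleading you despite verified surgeries and correct pairing, I would first look at what counted as a season. Your span includes the strike-shortened 1981 and 1994 seasons, and the latest cases reach the 60-game 2020 season. Losing about 63% of one season lowers a three-season average by about 21%, so this matters for individual pitchers. To explain your whole decline, though, it would have to affect most follow-up windows. It affects a minority, some strike years fall before injury, and you specify a similar innings loss in early and late cases. Prorating those seasons should make only a modest difference.

I would next look at selection, since pitchers who never returned are invisible, and comparing a man with himself does not remove aging. Those would matter if you were estimating the effect of surgery or the prospects of everyone undergoing it. You only want the average change among returners, so neither undermines your description.

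You should therefore see points per season fall by about 25% while points per inning stay nearly unchanged, because seasonal points are simply innings multiplied by points per inning. For illustration, 160 innings at 2.5 points each gives 400 points, while 120 innings gives 300. All three formulas should agree broadly, although any bonuses for wins or saves could shift the figures if roles change. Report both measures alongside innings, and read the result as reduced workload with preserved per-inning performance.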